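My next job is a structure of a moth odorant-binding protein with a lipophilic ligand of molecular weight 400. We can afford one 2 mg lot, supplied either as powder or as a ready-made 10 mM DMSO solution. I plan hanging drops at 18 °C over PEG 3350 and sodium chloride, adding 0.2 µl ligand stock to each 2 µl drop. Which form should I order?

The ready-made solution saves work, but its solvent will be diluted elevenfold at the moment of use. Something that needs an organic solvent to dissolve tends to separate once water makes up most of its surroundings. The supplier's figure only describes the vial.

I'd be asking a salty drop to carry nearly 1 mM lipophilic ligand. If it can't, I may see sludge, blame the reservoir, and have no dry material left to try anything else. I don't know that this ligand will behave that way, but I can keep both options open.

So I'll order powder. A kinase inhibitor that dissolves well in DMSO can precipitate enough to block crystal growth, and a different stock solvent can rescue it, probably because surfactant micelles keep it dispersed. The recipe is only a starting point for my protein: 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. I'll dissolve 1 mg in 250 µl of that and 1 mg in 250 µl DMSO, making both 10 mM. Each goes in at 0.2 µl per drop, with protein-free controls for ligand insolubility and ligand-free controls for protein tolerance. I'll choose between them by how the drops behave.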